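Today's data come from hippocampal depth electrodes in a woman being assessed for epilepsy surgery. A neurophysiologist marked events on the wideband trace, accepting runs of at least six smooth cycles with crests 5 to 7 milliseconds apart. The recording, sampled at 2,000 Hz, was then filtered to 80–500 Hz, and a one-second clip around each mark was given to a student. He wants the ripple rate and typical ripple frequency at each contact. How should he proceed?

He should count the marked events as ripples and read their frequencies directly from the filtered clips.

You may remember that this can go wrong when a detector selects events by their amplitude in a filtered signal. A short, powerful burst at 65 Hz has a broad spectrum, part of which gets through an 80 Hz filter edge. The detector fires, the true peak has been filtered away, and gamma is counted as a ripple. With events chosen that way, you have to return to the unfiltered recording, search below the band, and count the slower events separately.

But look at how these events were chosen. Their crests were 5 to 7 milliseconds apart on the wideband trace. Frequency is one over the period, so they run at about 140 to 200 Hz. A 65 Hz burst, with crests about 15 milliseconds apart, would never have been marked. The filter played no part in selection, and these frequencies sit comfortably within its passband.

So the ordinary procedure will do. First, he takes the marked stretch from each clip. Second, he applies a taper, such as a Hann window, and computes the power spectrum. Third, he records the frequency of the largest peak between 80 and 500 Hz. These events last only a few tens of milliseconds, so he should avoid quoting fractions of a hertz.

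Fourth, he divides the number of events at each contact by the minutes of recording that were reviewed there. That is the ripple rate. Finally, he reports the median peak frequency and its spread for each contact, together with the marking rule, since the results describe the ripples that met that rule. The clips he already has are sufficient for the frequency measurements, and no event needs relabeling.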